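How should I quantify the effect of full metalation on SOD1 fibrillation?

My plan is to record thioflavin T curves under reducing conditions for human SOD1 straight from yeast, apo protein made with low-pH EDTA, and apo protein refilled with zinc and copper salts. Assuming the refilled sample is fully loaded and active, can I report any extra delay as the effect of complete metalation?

You can only do that if removing the metals again reverses it. Refilled human SOD1 loses most of its free cysteine labeling, a change neither of your checks detects. Reports also describe it failing to aggregate where the yeast isolate does. Fuller loading might explain that, but so might the preparation.

Begin by measuring occupancy and thiols in all three samples. For thiols, use fresh 5 kDa maleimide-PEG in SDS and compare how much of each sample shifts on a gel.

If the refilled protein shows extra resistance, dialyze a portion extensively against 10 mM EDTA in 0.1 M sodium acetate, pH 3.8. Check that it is metal-free and repeat the gel. Then rerun the kinetics with unchanged buffer, reductant, concentration and shaking, including your original apo protein.

When both fibrillation and labeling recover, credit the metals. When fibrillation alone recovers, say that metals protect the modified protein. When only the original apo control forms fibrils, set the refilled batch aside and report apo versus yeast-isolated kinetics with measured occupancies.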